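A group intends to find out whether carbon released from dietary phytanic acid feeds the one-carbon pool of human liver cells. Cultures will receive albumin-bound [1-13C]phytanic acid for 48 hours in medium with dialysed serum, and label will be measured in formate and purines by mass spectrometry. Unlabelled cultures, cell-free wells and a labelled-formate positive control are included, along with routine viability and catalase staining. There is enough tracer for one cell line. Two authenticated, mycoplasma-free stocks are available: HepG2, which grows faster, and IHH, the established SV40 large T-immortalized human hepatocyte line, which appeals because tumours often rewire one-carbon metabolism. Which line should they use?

The label sits on carbon 1 of phytanic acid, which peroxisomal alpha-oxidation removes as formyl-CoA, the source of the formate. Before any difference in folate metabolism can matter, then, the cells must perform that step. The intended contrast between these lines is tumour versus non-tumour origin, but I need to consider whether their peroxisomes differ too.

Alpha-oxidation requires phytanoyl-CoA hydroxylase, one of the few enzymes imported through a type 2 peroxisomal targeting signal and its receptor, PEX7. As I understand the established IHH line, it lacks functional PEX7, leaving that import route and phytanic acid oxidation defective. I can't verify this particular stock from here, but authentication offers no reassurance against a defect belonging to the line itself. HepG2 has functional peroxisomes and can alpha-oxidize phytanic acid.

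Would the planned controls expose the problem? Catalase enters through the other receptor, PEX5, so its staining could look perfectly punctate with the hydroxylase missing. Labelled formate joins downstream of the block and would label purines normally. Unlabelled cultures and cell-free wells establish natural abundance and spontaneous tracer breakdown, while viability says little about a pathway that cultured cells can live without. Every control could pass in IHH, and the group could spend its only tracer concluding that phytanic acid doesn't feed the one-carbon pool, when the carbon was never released.

Against that, tumour rewiring seems the smaller risk. Strong formate production from serine in HepG2 could dilute the label, so the size of the contribution may not represent normal liver. But the question is whether transfer happens at all, and the formate control will show whether these cells incorporate it. Dialysed serum reduces purine salvage, and faster growth favours new purine synthesis over 48 hours. Nor would IHH provide normal one-carbon metabolism, since large T disables p53 and Rb, both of which influence nucleotide synthesis.

They should use HepG2, with the controls already planned.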